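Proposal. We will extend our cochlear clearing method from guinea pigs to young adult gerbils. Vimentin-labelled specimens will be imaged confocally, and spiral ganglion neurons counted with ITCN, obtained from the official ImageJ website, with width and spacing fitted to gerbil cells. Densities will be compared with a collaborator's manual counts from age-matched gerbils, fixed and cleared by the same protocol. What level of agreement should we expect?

Review. Tissue shrinkage is the obvious concern in comparing densities, but identical processing should make it similar on both sides.

What does differ is who decides that something is a cell: an algorithm in one series, an observer in the other. Observers dismiss faint specks without thinking. An algorithm that searches for local peaks needs a cutoff to do so, and telling it the size and spacing of the objects doesn't supply one.

The proposed copy of ITCN reportedly has no adjustable threshold and operates at 0.0. In guinea pig ganglia it counts about 1.6 times what an observer does, probably because it admits weak peaks. I therefore suspect that your densities will exceed your collaborator's, and that the gap could be misread as a colony difference, or as neurons missed by eye. I can't say how large it would be in gerbils.

Please specify the other version of ITCN, distributed by UC Santa Barbara, and begin at threshold 0.1, which comes close to manual counting in guinea pigs. Add a validation in which identical areas from every turn are counted by the plug-in and, blind, by hand. The manual total divided by the automated total should be near one if the setting transfers. If it isn't, use that ratio as your correction, calculated separately by turn for regional comparisons. Existing guinea pig counts at 0.0 can be multiplied by about 0.63 for a whole-cochlea estimate, but gerbil counts need their own factor, reported with the plug-in's source and threshold.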